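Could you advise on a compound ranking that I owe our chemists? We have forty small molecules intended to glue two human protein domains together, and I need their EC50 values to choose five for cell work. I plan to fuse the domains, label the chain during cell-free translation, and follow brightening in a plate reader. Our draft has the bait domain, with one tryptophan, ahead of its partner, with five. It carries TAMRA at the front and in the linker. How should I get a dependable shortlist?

Rebuild the sensor with one N-terminal dye followed by the five-tryptophan partner before you rank anything. Your EC50 values depend on having a response well above the noise. Tryptophans quench by contact, so the richer domain belongs beside the dye. The linker dye, although useful in some antibody sensors, may add quenching that no compound releases and so flatten every curve.

Use one amber codon in a short tag, a flexible spacer of about eight residues, and about fifteen flexible residues between domains. Purify through a C-terminal tag, and try ATTO520 first.

With a known glue, measure fluorescence without compound (F0) and at saturation (Fsat), including a solvent control. Measure equally concentrated sensor in 7 M guanidine hydrochloride with 100 mM DTT (Fden). If Fden/F0 is near one, change or move the dye. If it is high but (Fsat − F0)/(Fden − F0) is small, work on release.

These layout rules come from a single pair, so test the reverse order too. Then titrate each compound, fit four-parameter logistic curves, and rank those that saturate.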